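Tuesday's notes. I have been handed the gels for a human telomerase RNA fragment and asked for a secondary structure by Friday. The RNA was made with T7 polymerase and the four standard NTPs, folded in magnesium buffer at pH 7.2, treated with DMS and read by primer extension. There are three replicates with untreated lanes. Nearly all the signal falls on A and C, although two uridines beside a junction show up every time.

The two U bands catch my eye, along with how this RNA was made. In RNA from cells, reproducible DMS stops at U can mark pseudouridine. That association is thinly supported and not every lab sees it, so with a cellular sample I would check by CMCT mapping, which detects pseudouridine through an alkali-resistant adduct, before making any structural claim.

But this is a T7 product made from standard nucleotides, and it has never met a modifying enzyme. Whatever the natural RNA carries, my sample has no pseudouridine. CMCT would have nothing to find, so the ordinary analysis stands.

I will quantify the bands, subtract the untreated signal, normalize and confirm that the replicates agree. Then I will fold with A and C restraints, entering G and U as missing in that file. The two uridines stay on the plotted profile in their own color.

An unusual local environment at the junction is a reasonable reading of them. I will offer it as a suggestion, since two bands cannot define a particular geometry.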